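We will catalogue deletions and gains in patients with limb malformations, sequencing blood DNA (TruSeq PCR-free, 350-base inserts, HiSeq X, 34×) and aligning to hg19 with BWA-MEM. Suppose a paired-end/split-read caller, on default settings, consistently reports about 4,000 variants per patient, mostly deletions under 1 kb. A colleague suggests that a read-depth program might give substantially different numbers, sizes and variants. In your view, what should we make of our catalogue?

The predominance of deletions under 1 kb is the signature of the calling method. With 350-base inserts, split reads and stretched pairs reveal small deletions well, but they need mappable breakpoints and often miss changes flanked by long repeats. A read-depth program instead measures coverage in windows, so it loses most sub-kilobase events while finding larger deletions and gains, including those in segmental duplications.

That difference matters here because most of your catalogue lies below the useful range of depth calling. Your colleague is right: expect a different total, probably smaller, with larger sizes, proportionally more gains and limited overlap. Getting about 4,000 calls in every patient shows consistency, but the same blind spots would recur in every sample.

Treat the catalogue as what this caller detects, since it does not give the full number or size distribution of these patients' variants. Add a read-depth caller on the same alignments, retain well-supported calls unique to either method, and confirm candidates by array or quantitative PCR, particularly as large duplications can cause limb malformations.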